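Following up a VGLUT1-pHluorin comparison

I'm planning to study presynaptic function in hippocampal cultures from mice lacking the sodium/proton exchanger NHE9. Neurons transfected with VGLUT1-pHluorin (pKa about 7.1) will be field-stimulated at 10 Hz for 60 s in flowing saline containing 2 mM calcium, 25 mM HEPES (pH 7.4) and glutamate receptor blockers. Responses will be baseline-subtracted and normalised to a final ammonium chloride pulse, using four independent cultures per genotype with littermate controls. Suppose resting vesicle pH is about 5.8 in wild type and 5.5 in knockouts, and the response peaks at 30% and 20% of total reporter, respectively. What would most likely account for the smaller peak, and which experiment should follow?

Reduced exocytosis is the likeliest cause. Repeat the stimulation with bafilomycin, which blocks reacidification and so reveals cumulative fusion. A persisting deficit would confirm reduced release, whereas matching curves would point to faster retrieval or reacidification in knockouts.

Could extra protons from knockout vesicles quench surface reporter? Losing a third of the signal would require the surface to stay near pH 7.0. Released protons disperse or are buffered within milliseconds, so this is implausible in flowing 25 mM HEPES with 100 ms between stimuli. The reporter is also almost fully quenched at both resting pH values, so the normalised peaks reflect about a third less reporter accumulating at the knockout surface.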